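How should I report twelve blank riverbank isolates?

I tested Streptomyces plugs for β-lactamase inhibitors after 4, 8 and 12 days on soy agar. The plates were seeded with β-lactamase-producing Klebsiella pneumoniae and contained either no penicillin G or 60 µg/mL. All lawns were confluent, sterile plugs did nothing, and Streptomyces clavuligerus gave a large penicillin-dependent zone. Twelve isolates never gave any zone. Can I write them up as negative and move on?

Yes, you can. Blank results deserve a retest when the plates hold only the customary 6 µg/mL penicillin G, because partly inhibited enzyme can probably still protect the lawn, even while a strong control looks excellent. Your plates already held 60 µg/mL and supported even growth, so that concern does not apply. Adding a lower dose would not make the search more sensitive. Report the twelve as "not detected on soy agar at days 4, 8 and 12, using 0 and 60 µg/mL penicillin G," and move on.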